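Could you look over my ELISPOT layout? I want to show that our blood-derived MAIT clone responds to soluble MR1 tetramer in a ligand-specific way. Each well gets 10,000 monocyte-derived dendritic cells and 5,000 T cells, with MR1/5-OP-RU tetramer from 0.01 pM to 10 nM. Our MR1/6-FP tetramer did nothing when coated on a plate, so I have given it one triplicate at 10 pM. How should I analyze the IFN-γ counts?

The customary move is to extend that one control value across the graph as a flat line, but this can overstate specificity at your upper doses. MR1/6-FP that is inert on a plate can stimulate at high concentrations when dendritic cells are present. This has been described for only one clone, so measure whether and where it happens with yours.

1. Give 6-FP the entire series, 0.01 pM to 10 nM, with both cell types in each well.
2. Add wells with both cell types and no tetramer. Judge each 6-FP dose against these, allowing for a baseline that bends upward near the end.
3. Fit the 5-OP-RU counts to bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope. Expect an EC50 around 1 pM or somewhat lower. If 6-FP rises without leveling off, report where it departs from background.
4. Base your specificity claim on doses giving clear, submaximal 5-OP-RU counts and background 6-FP counts.

Should the control rise, repeat those doses plate-bound, without dendritic cells, and with anti-MR1 or isotype antibody. A rise alone does not make 6-FP an agonist.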